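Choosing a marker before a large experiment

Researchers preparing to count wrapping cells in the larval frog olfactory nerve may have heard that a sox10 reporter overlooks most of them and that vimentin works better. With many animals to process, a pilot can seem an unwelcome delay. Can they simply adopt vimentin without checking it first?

They should check, although this fits within their first staining run. In fixed stage 48–52 Xenopus laevis nerves, Xla.Tg(sox10:GFP)Jpsj marks a few round cells, while vimentin marks some 300 wrapping cells that are in all likelihood ensheathing glia. Laboratories do not all obtain the same result, however.

Co-stain three or four dextran-traced nerves for vimentin and GFP beside a GFP-positive control, and see which signal surrounds the axons. Disregard the bulb, where vimentin labels radial glia. Make vimentin the default, and rely on the reporter only if it labels most wrapping cells.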